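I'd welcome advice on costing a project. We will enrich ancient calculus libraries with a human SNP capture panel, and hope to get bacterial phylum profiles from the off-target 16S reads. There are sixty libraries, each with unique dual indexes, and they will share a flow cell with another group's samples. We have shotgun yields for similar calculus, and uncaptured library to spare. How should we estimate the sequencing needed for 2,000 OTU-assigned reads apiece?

Sharing a flow cell makes most people think of index hopping, but your unique dual indexes let you discard those reads.

I would look at the assumption that whatever an enrichment leaves behind behaves like untreated material. Leftovers have been through the procedure too. They can seem just as plentiful on a rough screen and still be less often identifiable, in which case a forecast from untreated material promises too much.

For you, the rough screen is 16S alignment and the identification is OTU picking. Shotgun yields might therefore leave you with sixty undersampled profiles and no money for more.

My reason for suspecting this is that whole human genome capture can reduce the assigned fraction in calculus by about half. The 16S proportion holds up, human DNA stays below 1%, and human fragments even lengthen, while phylum proportions remain similar. Since the cause is unknown and SNP panels are untested, I can't promise you either the same loss or the same fidelity.

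Sequence several libraries with and without your capture, through an identical pipeline. Divide the captured assignment rate by the shotgun rate to get r. Expected assigned reads are then the captured 16S count × the shotgun rate × r. Check duplication, compare paired phylum profiles at equal assigned depth, and cost the remaining libraries from your measured r.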